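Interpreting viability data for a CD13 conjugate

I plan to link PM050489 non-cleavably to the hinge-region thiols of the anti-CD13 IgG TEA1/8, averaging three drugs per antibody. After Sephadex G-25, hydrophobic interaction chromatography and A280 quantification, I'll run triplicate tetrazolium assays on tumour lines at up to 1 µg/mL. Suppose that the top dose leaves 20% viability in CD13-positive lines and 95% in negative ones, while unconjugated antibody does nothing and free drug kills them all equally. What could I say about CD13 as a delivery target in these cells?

Tetrazolium reduction reports the metabolic activity left in the well, so your 20% could reflect both death and growth arrest. Either would show that active drug had arrived, and the inactive bare antibody argues against an effect of CD13 binding alone.

Could you get this pattern without targeted delivery? Your top dose is about 7 nM antibody carrying 20 nM drug, so with such a potent payload a little free drug surviving G-25 could matter. However, free drug kills all your lines equally, so carryover or release into the medium would also hit the negative ones, and they remain at 95%. Uptake through Fc receptors could mimic selectivity if all your positive lines were myeloid and the negative ones lacked those receptors. That would require the two traits to coincide throughout the panel, and competition with excess TEA1/8 Fab or an isotype-matched conjugate would check it.

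Conjugation might also weaken binding, but hinge thiols are far from the antigen-binding sites and three drugs is a modest load. Any lost affinity would reduce potency and could not create selective killing, so enough binding evidently remains.

You could say that the results support CD13 as an effective delivery target in these cells, with about 80% loss of viability signal at a dose that spares negative lines. Because the linker is non-cleavable, the likeliest route is binding, internalisation and lysosomal degradation to an active drug-bearing fragment. That route is inferred, and safety towards normal CD13-expressing tissues remains a separate question.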